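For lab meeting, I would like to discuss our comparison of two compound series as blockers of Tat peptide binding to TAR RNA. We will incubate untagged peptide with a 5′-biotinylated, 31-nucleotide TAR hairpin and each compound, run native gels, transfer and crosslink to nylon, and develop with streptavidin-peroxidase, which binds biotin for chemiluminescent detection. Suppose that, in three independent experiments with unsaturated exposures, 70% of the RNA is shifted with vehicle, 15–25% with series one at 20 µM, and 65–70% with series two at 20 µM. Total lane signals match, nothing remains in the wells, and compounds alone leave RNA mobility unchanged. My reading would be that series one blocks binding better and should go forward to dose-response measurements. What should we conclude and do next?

The reading depends on whether a smaller shifted fraction reflects less peptide binding. With vehicle, the ratio of bound to free RNA is about 2.3. Series one lowers it to 0.18–0.33, a fall of roughly seven- to thirteenfold, whereas series two leaves it at 1.9–2.3. A starting occupancy of 70% is short of saturation, so the assay has room to respond, and the gap is far larger than ordinary gel variation.

A detection artefact is the first alternative. Compounds might impair transfer, crosslinking or peroxidase activity, but both bands are read through the same biotin after separation and washing. Reducing the shifted share from 70% to 20% simply by hiding complex would remove over 60% of the lane signal. The totals match, so this explanation fails. Matching totals and empty wells likewise argue against RNA loss or precipitation, and unchanged mobility with compounds alone excludes a compound-induced shift masquerading as peptide binding in series two.

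Electrophoresis could also disturb the equilibrium, since a run lasts tens of minutes and small molecules may dissociate in seconds. A series two compound might leave the RNA and allow peptide to rebind. However, free Tat peptide is strongly cationic and moves away from the RNA once the field is applied, leaving little opportunity. Ordinary decay of the complex during the run affects vehicle lanes too and would not create this ranking.

Series one might act on the peptide instead of the RNA, or might bind RNA with little selectivity. These data leave both possibilities open, but they concern mechanism and specificity, and the proposed conclusion claims neither. Simple competition with peptide in excess would put half-maximal inhibition at roughly 5–11 µM, although a single concentration makes that only a guide for choosing the range.

It can be concluded with good confidence that series one blocks Tat peptide binding better than series two at 20 µM under these conditions. Series one should go forward to dose-response measurements in the same assay, spanning about 0.1 to 100 µM.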